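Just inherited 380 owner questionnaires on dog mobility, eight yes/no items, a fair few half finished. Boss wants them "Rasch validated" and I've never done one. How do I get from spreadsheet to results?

I'd use the free eRm package in R, and 380 dogs is plenty for eight items. Keep the half finished forms and leave their blanks as NA, because Rasch uses whatever was answered. Filling gaps with each dog's likeliest answer to that item makes the data too orderly and can make a sound scale fail the fit test.

Make a CSV with one row per dog and one column per item, coded 0/1 so that 1 always means worse mobility, reversing any oppositely worded questions. Set aside forms with fewer than two answers. Look at where the blanks fall, too, since a skipped stairs question may just mean a home without stairs.

After installing and loading eRm, read the file with read.csv() and put just the eight item columns in an object called items. Run fit <- RM(items), then pp <- person.parameter(fit), then itemfit(pp). Infit and outfit mean squares of roughly 0.7 to 1.3 are fine, and high values matter most. Dogs with all yes or all no answers drop out of these statistics, which is normal.

Next, LRtest(fit) checks overall fit by comparing low and high scorers, with a small p value suggesting misfit. Repeat it with splitcr set to an age or size grouping to see whether items behave alike across dogs. Correlate the residuals from residuals(pp), using pairwise complete observations. Pairs more than 0.2 above the average suggest overlapping questions, and clusters suggest a second trait. Finally, plotPImap(fit) shows whether the items cover your dogs' range, and SepRel(pp) gives reliability. Around 0.7 is the usual target for comparing groups, though eight yes/no items often fall short.

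If an item misfits, check its coding and wording before dropping it. If the gaps make eRm's tests fail, the TAM package copes well with patchy data.

Report missingness, item difficulties with standard errors and the checks above, plus a rerun on complete forms. Tell your boss that full validation also needs evidence that scores track something external, such as a vet's assessment.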